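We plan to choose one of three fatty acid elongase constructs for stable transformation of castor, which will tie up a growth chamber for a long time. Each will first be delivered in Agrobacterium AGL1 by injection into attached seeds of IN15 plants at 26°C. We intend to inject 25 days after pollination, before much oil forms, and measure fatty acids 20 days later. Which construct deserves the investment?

**Screening constructs before stable transformation**

1. Tag flowers at pollination and inject at about 40 days. Seeds injected at 20–30 days nearly all abort within 20 days, leaving almost nothing to rank. By 50 days, oil synthesis is slowing.
2. Allow for losing half the fruits or slightly more even then. Assuming 40% survive and 60% of survivors express, six usable fruits at the last harvest require 6 ÷ (0.4 × 0.6) = 25 injections per construct. Add fruits for earlier harvests.
3. Resuspend bacteria grown to optical density 0.2 in an equal volume of MS medium with 30 g/L sucrose and 100 µM acetosyringone. Infiltrate 300 µL into the endosperm with a 0.33 mm needle, making a second hole to release pressure.
4. Harvest 5, 10 and 20 days later. With the elongase LfKCS under the glycinin promoter, an early rise in a trace fatty acid can vanish by day 20. Your candidates may differ, but one late sample could eliminate an active gene.
5. Confirm expression and compare fatty acids and abortion with age-matched empty-vector controls. Choose from all three harvests, counting a change as lasting only if it persists.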